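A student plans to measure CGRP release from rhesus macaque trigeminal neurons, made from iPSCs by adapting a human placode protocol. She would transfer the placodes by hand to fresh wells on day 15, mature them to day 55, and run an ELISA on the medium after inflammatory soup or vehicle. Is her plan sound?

What produces the signal? It comes from neurons that still make CGRP. In human iPSC placode cultures, most stop once picked away from the surrounding flat cells.

Will macaque neurons do likewise? That is untested, so picking is a risk here.

What should she do? She should dissociate and replate everything at day 15, alongside a picked arm with matching dissociation, density, matrix and medium. She should stain for CGRP and TUJ1 after one to two weeks, compare evoked release per neuron at day 55, and adopt picking only if both survive it.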